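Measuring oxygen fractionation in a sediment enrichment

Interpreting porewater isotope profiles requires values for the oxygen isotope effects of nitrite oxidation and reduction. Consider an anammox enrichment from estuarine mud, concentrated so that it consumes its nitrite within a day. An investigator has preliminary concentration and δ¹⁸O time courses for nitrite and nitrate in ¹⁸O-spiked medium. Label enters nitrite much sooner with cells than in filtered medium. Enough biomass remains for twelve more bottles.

The twelve bottles are best spent on triplicates at four water compositions: unlabelled, +25, +55 and +110‰. Every harvest of cells should be represented at each level.

The reason is that these cells exchange oxygen rapidly between nitrite and water. Enrichment magnifies any error in describing that exchange, and a fit can compensate by distorting the isotope effects while still matching the data. A single water cannot reveal this, and two extremes fitted jointly merely blend the distortion.

Begin with isotope mass balances in which exchange alters nitrite δ¹⁸O at the rate

k(δwater + εeq − δnitrite).

The constant k is the measured abiotic rate plus a fitted biological contribution. Hold εeq at its abiotic equilibrium value, roughly 12‰ at 30°C. Newly formed nitrate follows

δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E,

where E = ⅔εoxidation + ⅓εwater, and εwater is the effect on incorporating water oxygen.

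Next comes the decisive test. Estimate the parameters bottle by bottle and graph each against water δ¹⁸O. Genuine isotope effects do not depend on the water, so pooling is justified only when trends are absent. E needs the same scrutiny, since it can be precise and still drift enough to change sign.

Where trends appear, impose a succession of common values of k and refit. This may flatten the reduction effect without correcting the oxidation effect. Whatever remains should be reported as model uncertainty.

For porewater applications, prefer near-natural estimates and use the entire range in sensitivity tests. Heavily labelled bottles serve chiefly to determine exchange, whose rate must be reconsidered at sediment cell densities.

Finally, compare each posterior with a prior that permits both signs. An unchanged distribution means the data contributed little, and a negative-only prior cannot demonstrate inverse fractionation.

Experience with this drift is narrow. Its cause is unconfirmed, and even unlabelled bottles may give biased values.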